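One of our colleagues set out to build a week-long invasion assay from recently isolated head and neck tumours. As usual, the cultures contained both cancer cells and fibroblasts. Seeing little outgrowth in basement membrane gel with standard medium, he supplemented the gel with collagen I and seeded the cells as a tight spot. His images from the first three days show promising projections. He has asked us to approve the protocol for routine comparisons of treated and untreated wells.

He should switch to pure Matrigel at 4 mg/mL and induce invasion with an equal mixture of complete endothelial growth medium and fibroblast-conditioned medium. His early images stop before the trouble usually starts. Fibroblasts stimulated by collagen draw the gel inward and tend to destroy it after some five days, producing a loss of area that resembles successful treatment. Diluting the collagen offers no assured protection.

To make the conditioned half, he should take cancer-associated fibroblasts, preferably myofibroblastic cells at about the fourth passage, and bring them to 80–90% confluence in DMEM/F12 containing 10% fetal bovine serum. Their medium is centrifuged, filtered at 0.22 µm and kept as a single pool at −80°C. The other half is Endothelial Cell Growth Medium 2 with all its supplements.

Each well of a 96-well imaging plate receives 30 µL of Matrigel, left for two hours to solidify. For embedding, he adds a further 10 µL and delivers 5,000 cells in 5 µL to its centre before it gels. If embedding is not needed, he can place the spot on the surface, where growth is quicker and shapes are more elaborate. He then adds the medium mixture. Feeding every second or third day is a practical starting point that has not been tested.

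His readouts should be area and complexity, the squared perimeter divided by 4π times the area. A circle scores one, and branching raises the score. Endpoint E-cadherin and vimentin staining should show that tumour cells and fibroblasts are both present, with double-positive cells left out of the fibroblast count.

The supporting evidence is sparse and largely qualitative. Approval should therefore wait until untreated wells of every isolate have lasted the entire assay without gel retraction or fibroblasts spreading over the well floor. Irradiation or runs beyond a week would need separate validation.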